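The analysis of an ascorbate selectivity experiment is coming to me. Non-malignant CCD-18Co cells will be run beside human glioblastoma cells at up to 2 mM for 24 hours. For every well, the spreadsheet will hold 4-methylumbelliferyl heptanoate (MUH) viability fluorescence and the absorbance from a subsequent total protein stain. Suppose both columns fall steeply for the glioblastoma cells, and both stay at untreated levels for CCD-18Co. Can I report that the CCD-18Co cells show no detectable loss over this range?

My claim would rest on a flat curve, so I should think about when those mislead. MUH does miss an effect in glioblastoma cells given 4 mM dehydroascorbic acid, the oxidized form of ascorbate. There, fluorescence hardly moves at 24 hours while the protein stain sulforhodamine B falls by up to about half. If fluorescence were all I had for CCD-18Co, the steep glioblastoma curve next to it would not settle whether a partial loss had occurred.

But I will have protein values from the CCD-18Co wells themselves, and in the case I'm considering they are flat too. That measurement doesn't depend on esterase activity, and it is where a loss overlooked by MUH would show up. The ordinary reading is therefore right, and I can do the ordinary analysis.

First, I'll match the spreadsheet to the plate map, so that each pair of values is assigned to the correct cell type and ascorbate concentration.

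Second, I'll subtract the appropriate blank from each measurement and average the untreated wells, keeping the two cell types and the two assays separate.

Third, I'll divide each treated value by its own untreated mean and multiply by 100. CCD-18Co wells are compared with untreated CCD-18Co wells, and glioblastoma wells with untreated glioblastoma wells.

Fourth, I'll calculate the mean and replicate spread at each concentration and plot both readouts against dose, with the cell types side by side. That lets a reader see the agreement all the way up to 2 mM.

Fifth, I'll put the dose range and exposure time into the conclusion itself.

With those readings, I have no reason to request another assay or hold up the figure. I'll write that ascorbate at up to 2 mM for 24 hours caused no detectable loss in CCD-18Co cells by either measure, while strongly reducing both signals in the glioblastoma cells.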